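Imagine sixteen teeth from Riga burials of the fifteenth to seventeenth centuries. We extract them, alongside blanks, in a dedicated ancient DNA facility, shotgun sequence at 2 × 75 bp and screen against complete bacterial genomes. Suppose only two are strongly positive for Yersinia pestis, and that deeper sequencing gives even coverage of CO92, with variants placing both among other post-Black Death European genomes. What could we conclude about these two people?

We could conclude that both people were infected with Yersinia pestis when they died, with strains belonging to the second plague pandemic, and that plague very probably killed them. Bacterial DNA recoverable from a tooth points to infection of the bloodstream, which was usually fatal without treatment.

Could we have introduced the DNA during excavation or handling? A contaminant would have to supply a whole plague genome, reach just two of sixteen teeth and carry variants characteristic of historical European strains. Modern laboratory DNA would group with its modern source, while stray PCR products or related soil bacteria would give patchy coverage. The even coverage and phylogenetic placement therefore make contamination very implausible. We would report the blanks and terminal cytosine damage as routine authentication.

We can thus count these two as plague victims whose infections descended from the lineage that entered Europe with the Black Death. The other fourteen teeth do not rule out plague, since pathogen DNA often fails to survive.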